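An unstressed human cell in culture contains almost no stress granules, the clumps of RNA and protein that form in adversity. It therefore has none to lose when splicing is inhibited. Only after a stressor is added can you see that granule assembly is badly impaired.

Similarly, a peptide that frees a sodium channel from its anchoring protein seems inactive in resting sensory neurons. It lowers conductance after sensitization, probably because extra surface channels then rely on anchoring. In both cases, an undemanding test conceals a dependence.

Users of our culture facility often bring us this request.

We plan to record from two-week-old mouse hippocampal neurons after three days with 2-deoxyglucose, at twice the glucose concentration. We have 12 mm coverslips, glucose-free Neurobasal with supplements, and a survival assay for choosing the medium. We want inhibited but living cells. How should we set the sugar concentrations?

Choosing the medium before adding the drug would mean judging it at rest. Glucose supply is the hidden dependence here, and 2-deoxyglucose is the stressor that exposes it. A glucose-only screen can pass 2 mM, leaving you to record from the survivors of a toxic treatment.

Holding the ratio constant does not hold toxicity constant. At 1:2, lower concentrations kill more neurons by 48 hours despite containing less drug, possibly because too little glucose is metabolized. The evidence supports that direction better than any threshold.

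We recommend starting at 10 mM glucose and 20 mM 2-deoxyglucose, which can keep survival at control levels for four days. Titrate glucose both alone and at your fixed ratio, giving controls mannitol instead of inhibitor. Choose a mixture with no excess propidium iodide staining through day four, and recheck if you change density or medium volume.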